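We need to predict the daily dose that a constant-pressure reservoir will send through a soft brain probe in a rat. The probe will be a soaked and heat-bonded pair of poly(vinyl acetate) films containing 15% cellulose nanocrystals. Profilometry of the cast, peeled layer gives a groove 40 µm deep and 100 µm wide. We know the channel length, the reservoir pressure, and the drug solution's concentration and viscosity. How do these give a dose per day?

The dose delivered in time t is cQt, where c is concentration and Q is flow rate. For laminar flow through a shallow rectangular channel, ΔP ≈ 12μLQ/[wh³(1 − 0.63h/w)], so

dose ≈ ctΔPwh³(1 − 0.63h/w)/(12μL).

Here ΔP is the pressure drop, μ is viscosity, L is length, w is width and h is the height of the finished channel.

Height enters as a cube, and your 40 µm was measured too early. Wetting and bonding typically flatten such a groove to 10–20 µm. Substituting those heights lowers the calculated dose by a factor of roughly seven to fifty. The equation is only approximate for deformed channels, so no fixed correction will do. Furthermore, once implanted, a soft roof 100 µm wide can cling to the floor and stop delivery, even in pressed film. A predictable dose therefore requires a rebuilt probe.

1. Change to a width of about 50 µm. Only limited animal experience supports this figure, which varies with depth, cover thickness and wet stiffness.
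2. Cast from dimethylformamide onto ridged PDMS and dry for seven days at 60 °C under vacuum.
3. Before any peeling, press the mold and film between PTFE sheets at 90 °C for 60 minutes. This costs a little depth but protects the remainder through bonding. The pressure is not established, so seek the minimum that keeps trial pieces open after sealing.
4. Cool and separate them. If brittleness requires water droplets, redry under vacuum for half an hour at 60 °C.
5. Press the cover on its casting slab in the same way.
6. After an overnight soak in deionized water at 20 °C, align the layers and bond for 15 minutes at 50 °C.
7. Submerge each probe and require injected air to leave by the outlet alone.
8. Take h and w from sections of bonded spares and calculate the dose. Check it against collected liquid, and confirm that flow continues after implantation.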